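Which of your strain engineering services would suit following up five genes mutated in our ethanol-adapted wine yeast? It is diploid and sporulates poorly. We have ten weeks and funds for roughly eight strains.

I'm an AI assistant and don't offer laboratory services, but the one to request from a provider is marker-free CRISPR allele replacement directly in your diploid. It can edit both copies at once, so you won't need sporulation. Ask for the exact evolved mutations at their evolved zygosity, even for stops, frameshifts and lost start codons. These may leave some function, so a deletion can behave differently, even oppositely, and make you drop the right gene.

I'd spend five strains on putting each mutation singly into the ancestor, and three on reverting your strongest candidates in the evolved strain. Favour genes hit in independent lines. Order everything together, since ten weeks is unlikely to allow two rounds. If all five mutations come from one clone and you suspect small combined effects, swap one reversion for a strain carrying all five, provided it can be built in time.

Ask for delivery by week six or seven, with both alleles sequence-verified, copy number checked and the Cas9 plasmid cured. Send your own sequence data, because wine yeast polymorphisms can defeat guides, and specify drug selection, as the strain is probably prototrophic. Request a second independent clone of each, which may cost little extra.

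While waiting, find the ethanol concentration that best separates ancestor from evolved, starting around 8 to 14% in sealed vessels. If nobody can meet the deadline, test evolved alleles in the ancestor on low-copy plasmids for dominant effects, and ancestral alleles in the evolved strain for recessive ones.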